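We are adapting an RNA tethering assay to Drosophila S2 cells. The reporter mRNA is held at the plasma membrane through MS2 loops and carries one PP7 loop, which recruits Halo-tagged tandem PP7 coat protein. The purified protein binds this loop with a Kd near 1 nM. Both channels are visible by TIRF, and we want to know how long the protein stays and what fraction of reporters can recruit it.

Start from how a trace arises. A protein arrives, leaves at rate 1/τ, and is replaced. The in vitro Kd suggests minutes, but τ in human U2OS cells is only about 3.6 s. Fly cells need their own measurement.

Visits outlast time t with probability exp(−t/τ), so frames spaced by Δ catch a fraction (τ/Δ)(1 − exp(−Δ/τ)). At 12 s spacing, that is under a third. Consecutive bright frames usually show different molecules, and joining them inflates dwell.

Therefore keep Δ near τ/10 or less, starting at 0.3 s, with 100 ms exposures and about 1 nM Halo ligand. Barely bridge gaps, and fit on-times allowing for the detection limit and truncation. Read disappearance as dissociation if the RNA remains, laser power barely matters, and a weaker loop shortens visits.

Because loops refill, recruitment gets many chances to show itself. Separately, use 100 nM ligand, image every 2 s for 5 min, and count mRNAs with at least one 8 s colocalisation. That threshold keeps roughly a tenth of visits, so never apply it to dwell.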